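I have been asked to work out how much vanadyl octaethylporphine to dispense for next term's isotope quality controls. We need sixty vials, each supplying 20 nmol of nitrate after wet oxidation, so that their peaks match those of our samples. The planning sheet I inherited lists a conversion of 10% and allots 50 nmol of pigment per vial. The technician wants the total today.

That total depends on the yield, and 10% probably belongs to a persulfate recipe with too little base. I shouldn't treat it as a limit set by insolubility. Autoclaving each dried aliquot with 1 mL of 0.05 M potassium persulfate in 0.5 M NaOH should release nearly all four nitrogens as nitrate, without irradiation. The sheet's allotment would then give 200 nmol, ten times our target. I'll specify that reagent and 20/4 = 5 nmol per vial, making 300 nmol altogether. Because the supporting evidence is narrow, I'll measure nitrate in a few vials before we fill the rest.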